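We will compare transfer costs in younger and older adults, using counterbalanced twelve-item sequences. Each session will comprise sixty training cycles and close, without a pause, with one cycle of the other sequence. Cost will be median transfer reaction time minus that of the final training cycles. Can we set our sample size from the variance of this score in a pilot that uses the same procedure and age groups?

The obvious objection is that so few transfer trials give a noisy score, but a matching pilot will include that noise in its variance.

I also considered whether the score blends different phases, since a brief effect shrinks when averaged with what follows. In long transfer blocks, people probably start adapting within two or three repetitions, and readjustment then inflates the return baseline. A study sized on that score would be sized for a diluted effect.

Such blending needs later repetitions or a return block, and this session ends after one pass through the new sequence. The whole transfer block already measures initial cost, against an undisturbed baseline. Keep the score as proposed, and use its pilot variance with the smallest age difference of interest in an ordinary power calculation.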